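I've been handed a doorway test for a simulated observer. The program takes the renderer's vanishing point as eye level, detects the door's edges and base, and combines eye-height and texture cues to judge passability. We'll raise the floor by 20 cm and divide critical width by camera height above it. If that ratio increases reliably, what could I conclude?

I'm normalising judgments by a calculated reference, which misleads when the judge is working from a different one. Human viewers can locate eye level away from the vanishing point and shift it upward with a raised floor. Their geometric ratio can then grow despite intact scaling, which is why they need individual eye-level settings in each scene and both ratios reported.

That requires an eye level free to depart from the geometry. This program's is defined as the vanishing point, and lifting a level floor leaves that point where it was.

I could therefore conclude that its thresholds don't scale fully with geometric eye height in these scenes. Texture weighting or errors in detecting the door might be responsible, but a wandering eye level couldn't be. I'll use camera height minus 20 cm for the raised floor and report the change in ratio with its confidence interval.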